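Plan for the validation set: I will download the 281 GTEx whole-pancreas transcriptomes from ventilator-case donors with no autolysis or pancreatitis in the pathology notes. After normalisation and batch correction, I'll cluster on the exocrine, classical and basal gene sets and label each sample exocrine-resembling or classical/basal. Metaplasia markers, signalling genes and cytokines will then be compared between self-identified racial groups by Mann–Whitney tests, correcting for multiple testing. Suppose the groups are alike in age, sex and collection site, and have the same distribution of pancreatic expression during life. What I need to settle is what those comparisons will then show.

These are post-mortem samples, and the pancreas changes quickly once its circulation stops. Time before preservation can raise stress and cytokine transcripts and reduce the share of acinar transcripts, which overlaps with what I am measuring. Could that produce a difference between racial groups that was absent in life?

It would have to differ systematically between the groups, and by enough to shift expression. All these donors are ventilator cases, whose tissues were perfused until close to recovery and generally have the shortest ischaemic times in GTEx. Samples with noted autolysis are excluded, and the groups are alike in collection site, age and sex. Nothing here suggests that one group's tissue waited longer. The remaining variation should add scatter to both groups without separating them. It might move some samples across the boundary between the exocrine-resembling and classical/basal labels, but it would do so at similar rates in each group, and the Mann–Whitney tests compare racial groups regardless of those labels.

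With the same expression distribution during life, I therefore expect no significant differences in metaplasia markers, signalling genes or cytokines after correction. Roughly one test in twenty may reach an unadjusted P below 0.05 by chance, possibly in clumps because these genes are correlated, but those results are unlikely to survive adjustment. The clustering will still assign both labels, and their proportions should be similar across the groups, within sampling error.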